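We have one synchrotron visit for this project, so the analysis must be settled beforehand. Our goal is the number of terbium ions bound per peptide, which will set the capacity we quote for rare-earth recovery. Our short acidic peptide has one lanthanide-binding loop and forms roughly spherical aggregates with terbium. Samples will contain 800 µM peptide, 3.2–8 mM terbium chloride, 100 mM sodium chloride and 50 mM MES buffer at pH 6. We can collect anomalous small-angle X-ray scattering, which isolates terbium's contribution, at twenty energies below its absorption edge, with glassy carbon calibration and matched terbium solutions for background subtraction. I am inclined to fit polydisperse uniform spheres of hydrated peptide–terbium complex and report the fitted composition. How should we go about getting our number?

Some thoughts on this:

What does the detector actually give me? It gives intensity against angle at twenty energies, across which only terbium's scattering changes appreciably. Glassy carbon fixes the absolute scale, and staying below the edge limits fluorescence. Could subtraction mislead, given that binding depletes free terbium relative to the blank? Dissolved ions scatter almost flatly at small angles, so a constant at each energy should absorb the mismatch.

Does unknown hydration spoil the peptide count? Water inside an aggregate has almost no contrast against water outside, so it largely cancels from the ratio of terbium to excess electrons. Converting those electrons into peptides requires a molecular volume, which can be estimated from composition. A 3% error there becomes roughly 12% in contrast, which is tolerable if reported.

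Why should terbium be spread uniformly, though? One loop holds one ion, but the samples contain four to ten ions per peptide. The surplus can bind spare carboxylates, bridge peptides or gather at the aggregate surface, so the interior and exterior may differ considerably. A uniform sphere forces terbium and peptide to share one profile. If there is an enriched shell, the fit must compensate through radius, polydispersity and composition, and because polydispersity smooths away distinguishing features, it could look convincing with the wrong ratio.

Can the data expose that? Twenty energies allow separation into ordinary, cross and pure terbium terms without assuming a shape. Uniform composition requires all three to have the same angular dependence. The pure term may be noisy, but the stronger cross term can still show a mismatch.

Yet would matching profiles prove that the terbium is bound? They would not, because surplus terbium chloride accumulated throughout an aggregate would share the peptide's profile. The blank contains no aggregates, so it cannot remove that enrichment, and assaying an unwashed pellet would count it too.

Logic shows that this is possible, but it took an experiment to show that it matters: assigning all the metal to peptide can inflate the answer by about an order of magnitude. Accumulated salt is the inferred explanation, on limited evidence.

I would therefore fit the three terms together using intermixed complex, peptide-free terbium chloride and water, taking the stoichiometry from the complex alone. Since those phases share one shape, I would map how fit quality changes with the bound ratio. I would also assay terbium and peptide in washed pellets, preferring that value if the fit leaves a wide range. I am confident that the simple fit is unsafe to quote, but less sure how large its error will be here.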